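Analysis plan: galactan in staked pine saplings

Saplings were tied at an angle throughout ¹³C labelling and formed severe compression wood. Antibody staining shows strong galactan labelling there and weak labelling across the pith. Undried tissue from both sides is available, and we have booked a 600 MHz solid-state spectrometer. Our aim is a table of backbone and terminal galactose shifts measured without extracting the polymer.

The assignment will rest on cross-polarisation proton-driven spin diffusion (CP-PDSD). We will not rely on fast-recycled direct-polarisation INADEQUATE, which suits the mobile galactan of primary walls. In compression wood, even undried, galactan has restricted motion and broad lines that overlap cellulose. Switching INADEQUATE to cross polarisation would still leave gaps.

Both tissues will be recorded and processed identically, using 30 ms mixing to keep transfer largely inside each residue. From each spectrum we will extract the galactose C4 slices, at 78.5 ppm for the backbone and 69.5 ppm for terminal residues.

At each position we will compute compression slice − k × opposite-wood slice. The initial k will equalise the cellulose signal at 89 ppm. Peaks that move when k is varied will be rejected.

An accepted assignment must show a complete galactose pattern. For the backbone, this means C1 near 105 ppm, C2, C3 and C5 within 72–76 ppm, and C6 near 62 ppm. We will report no concentrations, since opposite wood contains some galactan and differs in other polymers.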